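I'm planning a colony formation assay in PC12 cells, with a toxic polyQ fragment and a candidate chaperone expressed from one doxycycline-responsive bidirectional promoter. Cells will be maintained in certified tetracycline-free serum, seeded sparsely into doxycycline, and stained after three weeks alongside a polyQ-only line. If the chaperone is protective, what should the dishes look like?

Premature induction by the serum is the familiar worry, but yours is tetracycline-free. I'm more interested in harm and help sharing one trigger. Where help matures slowly, many cells can be past saving before it is ready. If polyQ outpaces your chaperone, you may see only occasional colonies and dismiss them as clones that silenced the construct.

In [RNQ+] yeast, co-induced Hsp104 can give similarly sparse rescue from Q97, yet an overnight galactose preculture makes it uniform while controls stay inhibited. That probably depends on losing Rnq1 prion seeds, which your cells lack, so neither outcome can be assumed for you.

To find out, induce both lines in bulk culture, trying overnight and a few days, then seed equal viable numbers into doxycycline beside previously uninduced cells. If the yeast pattern holds, preinduction should widen the chaperone's advantage while the control still grows poorly. Count even rare colonies in the directly seeded dishes against the control, and follow up any reproducible excess by checking that those colonies still express polyQ.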